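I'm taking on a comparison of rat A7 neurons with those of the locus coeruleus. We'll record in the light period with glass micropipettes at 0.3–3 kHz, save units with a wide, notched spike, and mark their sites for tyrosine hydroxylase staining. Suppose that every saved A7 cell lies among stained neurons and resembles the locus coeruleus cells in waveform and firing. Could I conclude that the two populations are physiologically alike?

The resemblance I'd be reporting is partly the condition for getting into the sample. Whenever selection demands an idealised profile, real members that depart from it disappear, and the survivors look more uniform than their population. I'm reminded of cells lining the mouse aorta, which can all carry unexplained traces of a muscle transcript. Accept only perfectly clean cells and there may be none left.

My filter would leave a few, which is more deceptive. Putative noradrenergic A7 cells commonly have no notch, and staining around the saved cells says nothing about those skipped. I could conclude only that some A7 cells resemble locus coeruleus cells.

To say more, I need to save every isolated unit. Absolute widths overlap, so I'll sort by the lateness of the trough relative to the first phase, which distinguishes the types better. That means dividing onset-to-trough time (D3) by onset-to-zero-crossing time (D2), and taking values above roughly 1.7 as candidates. I'll settle that provisional cutoff from the gap in our histogram before viewing firing patterns, then compare all the candidates located among stained neurons, including the smooth ones.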